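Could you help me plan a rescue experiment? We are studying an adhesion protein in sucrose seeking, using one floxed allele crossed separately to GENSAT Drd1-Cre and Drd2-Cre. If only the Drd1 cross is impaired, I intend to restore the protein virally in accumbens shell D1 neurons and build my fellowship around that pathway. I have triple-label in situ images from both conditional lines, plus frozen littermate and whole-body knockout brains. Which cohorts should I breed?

First establish which neurons need rescuing. Your Drd1 driver can deplete a floxed transcript in most shell D2 cells too. This is not established across genes, but your freezer holds the test.

1. Restain both lines beside Cre-negative littermates and whole-body nulls, labeling the target, Drd1 and Drd2. Judge each supposedly spared population against the littermates.
2. Confirm where the probe binds, and use RT-PCR across the deletion to detect truncated messages.
3. Derive dot and intensity cutoffs from littermates and nulls, then score blind. Permissive cutoffs can leave a fifth or so of null cells positive.
4. Compute retention per cell type from positive fractions: (conditional − null) / (littermate − null).

If the Drd1 cross retains almost nothing in D1 and almost everything in D2, breed for the rescue.

If both drop, normal behavior in the Drd2 cross would only argue that D2 loss is insufficient. The impairment could require losing both. In that case, prioritize a cohort with deletion confined to adult D1 neurons, and validate it identically.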